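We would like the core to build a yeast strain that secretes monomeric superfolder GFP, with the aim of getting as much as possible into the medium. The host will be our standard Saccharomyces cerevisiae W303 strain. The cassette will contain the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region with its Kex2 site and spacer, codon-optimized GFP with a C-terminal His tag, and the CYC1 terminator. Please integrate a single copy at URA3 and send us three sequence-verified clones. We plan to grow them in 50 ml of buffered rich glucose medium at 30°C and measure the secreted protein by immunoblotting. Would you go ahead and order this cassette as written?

The first place to lose GFP is at entry into the ER, because it can fold in the cytosol before being translocated. Your Ost1 signal deals with that by directing cotranslational import. Superfolder GFP also folds well in the oxidizing ER, and the pro region promotes export to the Golgi. A single TPI1-driven copy should express well in glucose and is unlikely to overwhelm these steps.

In the late Golgi, Kex2 removes the pro region. Incomplete spacer trimming would leave a few extra residues, which should not affect yield. However, reaching this compartment does not guarantee secretion. The sorting receptor Vps10 can recognize GFP and divert it to the vacuole, even when it is folded. Standard W303 has this receptor, and nothing in your cassette avoids it. You could therefore see a convincing band in the medium while losing a substantial share inside the cell.

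GFP that does reach the surface is small enough to cross the wall, and buffered rich medium limits acid damage and proteolysis. That leaves vacuolar sorting as the main avoidable loss, and the remedy lies in the host. Cells lacking Vps10 grow well, although they secrete some vacuolar protease precursors, which could put the His tag at risk.

I would order the cassette as written, but ask the core to integrate it into a vps10 deletion derivative of your W303, keeping one unmodified-host integrant for comparison. Blot matched amounts of cells and medium with anti-GFP rather than anti-His. I am confident that the cassette will give secretion and fairly confident that the deletion will increase it, though I cannot predict by how much.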